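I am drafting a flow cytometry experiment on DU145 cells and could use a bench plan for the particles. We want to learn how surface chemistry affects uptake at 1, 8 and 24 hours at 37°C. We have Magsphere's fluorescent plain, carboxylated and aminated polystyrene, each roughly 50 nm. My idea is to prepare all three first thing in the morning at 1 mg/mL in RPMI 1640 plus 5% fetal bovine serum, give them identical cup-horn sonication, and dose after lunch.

The most important change is to mix the aminated beads by vortex alone. Under your conditions, the cup-horn aggregates them, while the other two products come through mostly single. Your draft would thus build in a size difference that could pass for an effect of surface chemistry. Work through the preparation as follows.

1. Get the cells ready first, so that the suspensions don't spend the morning waiting.

2. Make up the plain and carboxylated beads at 1 mg/mL in your medium. Sonicate them in the cup-horn for 2 minutes at 30 W, at room temperature, using 20-second pulses separated by 20-second rests. This works, although it hasn't been shown to be better than vortexing them.

3. Make up the aminated beads last, at the same concentration. Vortex them and dose without delay.

4. Immediately measure a sample of each suspension by dynamic light scattering. Run vortexed and sonicated medium without beads too, since serum contributes small peaks. Look for one main peak close to the bead diameter, remembering that proteins can raise the apparent size. The polydispersity index measures the width of the distribution and should be about 0.2 or less. For the aminated beads, a value near 0.2 is normal here, though higher than in water.

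5. Use electron microscopy to confirm that single beads predominate. A few groups of two or three are expected in the aminated sample.

6. Hold some of each suspension at 37°C for 24 hours and measure it again. The plain and carboxylated beads change little in this medium. The aminated distribution widens substantially even without sonication, with aggregates mostly smaller than 100 nm.

State in your methods that the beads were mixed differently to give comparable starting dispersions. Use the one-hour samples as your cleanest comparison of surfaces, and report the later uptake values together with the size drift.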